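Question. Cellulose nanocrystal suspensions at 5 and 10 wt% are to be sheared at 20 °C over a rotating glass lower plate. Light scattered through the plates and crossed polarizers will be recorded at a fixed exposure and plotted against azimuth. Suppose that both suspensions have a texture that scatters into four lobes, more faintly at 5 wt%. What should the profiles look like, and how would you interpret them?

Model answer. The comparison sets a weak signal and a strong one against the same apparatus background. Since windows and optics contribute light of their own, the weaker signal is distorted more, and a difference in visibility can resemble a difference in kind.

With a clear optical path, both profiles should have four peaks. However, a fixture can add narrow streaks perpendicular to flow, even under crossed polarizers. If this one does, the lobes may remain measurable at 10 wt%, while spikes at 90° and 270° dominate at 5 wt%. One would wrongly infer that dilution replaces the four-lobed texture with flow-aligned domains.

Interpretation must wait for blanks taken with identical optics and camera settings at several lower-plate rotations, because the streaks can vanish at any one angle. If they appear, clean the optics and remeasure. Mask confirmed artifacts before computing the profiles, using the same blank-derived sectors at both concentrations. Treat the masked pixels as missing, and describe any obscured lobes as unresolved, since they may still exist.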